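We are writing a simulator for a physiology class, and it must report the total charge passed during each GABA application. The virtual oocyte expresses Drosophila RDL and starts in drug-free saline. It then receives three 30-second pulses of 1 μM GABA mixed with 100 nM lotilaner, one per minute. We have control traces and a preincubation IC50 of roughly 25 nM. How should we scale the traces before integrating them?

An allosteric antagonist can increase current on first contact, as lotilaner does here. Slow binding alone predicts a fall from 100% toward 100/(1 + 100/IC50), or 20%, missing that rise and overstating early block.

Since charge is integrated current, each pulse needs its own multiplier: Qₙ = ∫rₙ(t)I_control(t)dt. Set r₁ near 1.3 at the peak, sagging to about 1.1 at 30 seconds. Scale later peaks to about 0.7. Charge therefore rises before falling, whereas fipronil would reduce it immediately. The evidence is limited, so check these shapes on unexposed oocytes.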